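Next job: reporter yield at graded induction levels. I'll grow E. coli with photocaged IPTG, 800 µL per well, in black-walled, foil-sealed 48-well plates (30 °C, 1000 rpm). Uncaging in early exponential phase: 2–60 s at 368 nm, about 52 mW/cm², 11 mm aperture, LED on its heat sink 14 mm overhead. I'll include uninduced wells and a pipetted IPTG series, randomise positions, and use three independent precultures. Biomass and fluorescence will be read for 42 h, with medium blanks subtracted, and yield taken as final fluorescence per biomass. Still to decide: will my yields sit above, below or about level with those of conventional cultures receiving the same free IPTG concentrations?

Your illuminated wells receive light and heat that the pipetted wells don't, and neither randomisation nor medium blanks will cancel that. An 11 mm aperture covers about 0.95 cm², so the longest pulse delivers about 3 J. Even if all of it stayed in 800 µL, the temperature would rise only about 0.9 °C and then relax within minutes. A heat-sunk LED across a 14 mm gap should add little in a minute. The dose, about 3 J/cm² at 368 nm, might cause a short lag but is well below substantially lethal levels, and there is hardly any reporter present to bleach. Changing a 42 h yield appreciably would take a much more persistent disturbance.

Uncaging also leaves cage fragments, which could absorb or fluoresce and would be missing from an unilluminated blank. Their signal should be small beside a well-induced reporter, and the weakly induced wells also contain the fewest fragments. Any immediate fluorescence step after illumination, before protein can accumulate, will indicate how much to subtract.

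The remaining difference is delivery. With the LED overhead, any seal in the beam must transmit 368 nm, so I take your foil to be a clear sealing film, as aluminium would have to come off for the pulse. Partial transmission losses and incomplete conversion change how much IPTG each exposure releases, but not how that IPTG acts. Any modest delay in release should also matter little against hours of expression.

I would expect your yields to be about level with conventional cultures given the same free IPTG concentration at the same growth stage. Make that comparison using the IPTG actually released, since plotting against the starting caged concentration would make short exposures look falsely poor.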